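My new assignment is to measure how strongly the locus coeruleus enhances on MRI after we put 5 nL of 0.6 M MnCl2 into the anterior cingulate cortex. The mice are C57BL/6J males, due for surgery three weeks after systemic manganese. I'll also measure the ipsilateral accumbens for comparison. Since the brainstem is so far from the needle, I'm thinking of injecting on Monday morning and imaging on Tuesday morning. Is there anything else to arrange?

The locus coeruleus is the target to watch. Despite its distance, it enhances by 6 h and fades by 24 h, while the ipsilateral accumbens keeps gaining. Tuesday's image alone would understate it. It also borders the fourth ventricle, so its early signal might be leakage into cerebrospinal fluid. If the fluid or lining without known input brightens too, I'll call the route unresolved. Either way, I need an early image. I'll scan before injection and at 30 min, 6 h and 24 h, then compare both delayed intensities relative to the 30 min value.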